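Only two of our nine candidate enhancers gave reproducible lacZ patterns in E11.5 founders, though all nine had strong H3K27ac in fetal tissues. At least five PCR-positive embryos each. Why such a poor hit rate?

Two of nine is within the normal range for candidates picked on H3K27ac alone. The mark often sits on sequences that can't drive a reporter by themselves, and your two positives show that the assay works.

Some of the seven could still be real, and I'd check stage first. A peak from later fetal tissue may not be active at E11.5, which corresponds to roughly five weeks after conception in humans. Look up each region in the ENCODE mouse developmental series, and retest late risers at their peak.

Next, you may have missed internal staining, since liver, gut, lung and kidney are hard to score in whole mounts. Clear or section the embryos you already have, concentrating on the predicted organ. Section any liver candidates even if they look negative, as the liver's own colour may hide the blue. Embed without xylene, which can dissolve the stain. From about E13.5, stain dissected organs or cryosections because penetration becomes limiting.

Five PCR-positive founders can also be too few for a weak enhancer, given mosaicism and silenced insertions. Where two embryos share a pattern, collect up to ten or use targeted integration at H11. Finally, check that each fragment covers the ATAC summit and conserved core, since H3K27ac marks the flanking nucleosomes, and reclone any that miss it.

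For the next batch, favour distal, tissue-specific peaks with both accessibility and H3K27ac at your collection stage. If an important candidate stays negative, test it at its own locus by CRISPRi or deletion.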